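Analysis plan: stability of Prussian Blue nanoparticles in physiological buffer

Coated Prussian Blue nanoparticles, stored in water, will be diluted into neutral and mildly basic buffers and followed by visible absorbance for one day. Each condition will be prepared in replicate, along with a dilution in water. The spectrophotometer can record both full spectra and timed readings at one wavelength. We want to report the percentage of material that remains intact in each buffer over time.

Each replicate will be normalized to its own absorbance in buffer, read immediately after mixing. The water dilution will serve only as a stability control. Transfer from water to pH 7.4 shifts the band to shorter wavelengths and lowers it by roughly a fifth within seconds. This change is reversible, whereas decomposition takes hours. A water reference would count both as destruction.

1. Bring each buffer to the assay temperature and blank with it, free of particles.
2. Choose one wavelength for the whole series, preferably the peak in buffer, around 685–690 nm.
3. Dilute the stock into the buffer, mix, and read within a minute. This is that replicate's 100% value. Every buffer and pH needs its own.
4. Take several more readings over the first few minutes. If they fall quickly, extrapolate them back to the mixing time and use that value as the reference.
5. At each later time, calculate percent remaining = 100 × A(buffer, t) / A(buffer, 0), using blank-corrected values.
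6. Confirm that the pH holds steady, since drift changes absorbance, especially near pH 6.7.
7. Return a freshly mixed aliquot to the stock's pH and correct its spectrum for the added volume. Recovery of the original spectrum supports a reversible shift, while a shortfall suggests real loss. Avoid stopping near pH 5, where albumin-coated particles aggregate and scattering inflates the reading.

No fixed 20% correction will be applied. That approximate size rests on one formulation, so we will measure our own step by comparing fresh, equal dilutions in water and buffer. Degradation rates may also differ at 37 °C or after heavy dilution. The report will state that absorbance is a proxy for intact material and that this calculation cannot reveal damage done before mixing.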